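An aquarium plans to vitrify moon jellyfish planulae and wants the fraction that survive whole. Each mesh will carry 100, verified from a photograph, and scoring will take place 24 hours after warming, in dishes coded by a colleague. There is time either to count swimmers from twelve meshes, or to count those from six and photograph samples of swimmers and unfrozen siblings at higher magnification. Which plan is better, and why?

Model answer: Observer bias is the familiar objection to scoring by eye, but the coded dishes deal with it.

The weaker point is that a number of moving objects stands in for a number of original animals. The two agree only while each animal remains in one piece. When a procedure creates fragments that can behave like the original, the count is biased upward, and no amount of repetition removes a bias.

Coral larvae, which are also planulae, can apparently crack during vitrification and warming into normally shaped swimmers. This is grounds for suspecting the same in jellyfish, though it doesn't establish it. If it happens, thirty planulae each yielding two swimmers would be recorded as 60% survival when none had survived whole. Twelve meshes could agree closely on that wrong answer.

The second plan is better, because even with a verified starting number, swimmers can be equated with survivors only after their size is checked. The aquarium should count only forward-swimming bodies shaped like the controls. It should photograph about 100, sampled without bias, and as many untreated siblings of the same age, using a stage micrometer. Some cryoprotectant-only siblings will help to distinguish shrinkage from breakage. Volumes should then be compared, since lengths understate the loss: a third of the volume leaves about 70% of the length. Similar histograms would support reporting survival. A strong shift downward would mean reporting swimmer yield as an upper bound, together with the ratio of median volumes.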